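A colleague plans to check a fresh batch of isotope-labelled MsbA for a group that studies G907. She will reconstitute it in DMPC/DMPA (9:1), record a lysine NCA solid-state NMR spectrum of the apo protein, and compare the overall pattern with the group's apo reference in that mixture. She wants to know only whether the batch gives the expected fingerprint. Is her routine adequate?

Match the reference's sample conditions and acquisition settings, then overlay the spectra and look for missing, broadened or displaced peaks. Lipid choice would become a concern if she were adding G907, because substantial ATPase inhibition in DMPC/DMPA demands roughly thirty times the dose that inhibits in POPE/POPG. Her sample is apo, however, so there is no inhibition to hide. The overall lysine fingerprint is also similar in the two mixtures, and her reference shares her lipids. A second reconstitution would add nothing to this batch check. She should proceed as planned.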